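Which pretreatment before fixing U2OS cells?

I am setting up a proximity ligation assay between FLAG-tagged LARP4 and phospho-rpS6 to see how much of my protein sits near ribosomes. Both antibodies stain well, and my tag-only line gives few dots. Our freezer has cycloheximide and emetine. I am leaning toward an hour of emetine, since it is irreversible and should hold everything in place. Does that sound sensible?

Best answer: Start with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, then fix promptly. Stalled ribosomes can lose their regulatory partners. Emetine, or an hour of cycloheximide at 200 µg/ml, can reduce your dots while inducing eIF2α phosphorylation, a marker of initiation arrest.

Run vehicle alongside, and blot sister wells for phosphorylated and total eIF2α. Keep the treatment if background-subtracted counts and eIF2α phosphorylation both stay near vehicle levels. Otherwise, shorten, dilute or drop it. This guidance rests on one protein, so those checks matter for LARP4.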